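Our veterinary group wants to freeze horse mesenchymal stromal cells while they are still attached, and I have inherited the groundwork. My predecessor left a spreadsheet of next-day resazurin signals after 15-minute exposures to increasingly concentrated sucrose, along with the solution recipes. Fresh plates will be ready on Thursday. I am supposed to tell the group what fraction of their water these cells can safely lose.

The spreadsheet tells me what they tolerate in sucrose, but would another solute give the same fraction? In endothelial layers, NaCl can be gentler than sucrose at the same nominal osmolality, despite the usual worry about ions. Results elsewhere are uneven, so I must measure the size and direction of any gap in horse cells.

On Thursday I will run both solutes together, from 500 to 4000 mOsm/kg in the same saline. At molality m, sucrose adds about m(1 + 0.095m) Osm/kg, while NaCl adds 1.85m to 2.0m. I will weigh per kilogram of water and use the osmometer, since treating sucrose as ideal would overshoot the top target by roughly 30%.

Each well gets a baseline reading, 15 minutes of exposure, isotonic washes and another reading after 24 hours of culture. I will normalize the signal ratios to controls washed alike. If the curves split, I will revisit the solutions and look for lifted cells.

Then I will choose an osmolality M at which neither curve has dropped appreciably. The allowable loss of osmotically active water is 1 − (isotonic osmolality/M), provisional until we test the whole cryoprotectant procedure.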